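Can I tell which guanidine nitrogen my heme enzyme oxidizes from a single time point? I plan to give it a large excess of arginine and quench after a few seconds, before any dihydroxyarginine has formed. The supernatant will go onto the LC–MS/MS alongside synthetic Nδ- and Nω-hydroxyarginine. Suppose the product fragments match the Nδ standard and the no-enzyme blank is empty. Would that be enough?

Yes, it would. The time to hesitate is when a sample contains Nδ,Nω-dihydroxyarginine. That compound vanishes from quenched supernatants within a week at room temperature while the monohydroxy signal increases, most likely by reverting without enzyme. You would then age protein-free aliquots and see whether either isomer grew quickly enough to explain its fresh level.

Your reaction ends before any dihydroxy product exists, so your peak cannot have come from it. Analyze promptly as usual and, if the fragments match as you suppose, report direct hydroxylation at Nδ.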